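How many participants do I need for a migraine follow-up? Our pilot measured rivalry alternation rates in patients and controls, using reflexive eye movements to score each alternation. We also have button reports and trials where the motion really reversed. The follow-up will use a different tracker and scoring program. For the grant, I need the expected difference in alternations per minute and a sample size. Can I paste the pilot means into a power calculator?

That calculation would treat your old program's output as the biological difference, which it probably understates. Eye-based scoring can read high in slow alternators and low in fast ones, even when it correlates near 0.9 with reports.

First regress pilot eye-based rates, M, on reported rates, T, to fit M = hT + f. The slope estimates the fraction detected, and the intercept estimates false events per minute. Verify both on the real reversals, because button errors also lower the slope.

If patients and controls have similar coefficients, blinking and tracking loss, put (M2 − M1)/h in the grant. If not, correct each group with its own (M − f)/h, as unequal errors can even exaggerate a difference.

Next calibrate the new setup the same way. Simulate plausible true rates, pass them through its slope, intercept and residual scatter, and find the sample size giving your target power. Pairing the corrected gap with the raw standard deviation would overstate power. Bootstrap pilot participants through the calculation to see how uncertain your answer is.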